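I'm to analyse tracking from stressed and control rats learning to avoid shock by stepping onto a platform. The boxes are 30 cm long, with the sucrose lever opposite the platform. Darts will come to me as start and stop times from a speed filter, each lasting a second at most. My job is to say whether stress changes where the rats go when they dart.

My first instinct is to look up the zones between each start and stop. But those times only mark when a rat crossed a speed threshold. I'd learn where it was fast, and I've been asked where it went.

That matters here. With darts like these, one additional second at each end can take a big group difference in single-goal darts out of detection and bring other differences into view. I need two columns, then: zones touched from start to stop, and zones touched from start minus 1 s to stop plus 1 s. Each gets coded platform, lever, both or neither, and each gets the same stress-versus-control test.

Could I just keep the wider one? No. Perhaps it recovers the slow ends of a real crossing, but perhaps it attaches an earlier lever visit to an unrelated platform dart. I'll have to see continuous movement in the footage before I call anything a crossing.

Counts and peak speeds can come from the original times. For location, I'll make a two-panel figure and spell out which conclusions depend on the window.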